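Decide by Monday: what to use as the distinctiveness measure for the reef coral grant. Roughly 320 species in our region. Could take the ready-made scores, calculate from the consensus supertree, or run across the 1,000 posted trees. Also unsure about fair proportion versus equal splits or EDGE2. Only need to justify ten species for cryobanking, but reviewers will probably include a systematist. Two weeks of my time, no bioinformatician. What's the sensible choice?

Use fair proportion across the 1,000 trees, reporting medians, 95% intervals and how often each species makes the top ten. A systematist will want that uncertainty, and it takes only a few days using evol.distinct in R's picante.

- Calculate on the full trees, then extract your 320, because pruning first inflates scores.
- Reconcile names against WoRMS first, and flag species placed without sequences.
- Run equal splits as a sensitivity check, since it uses the same function.
- Choose EDGE2 if the call emphasises extinction risk, allowing extra time and using current Red List categories.
- Keep the ready-made scores as a fallback. Any filled in from relatives can run high or low, depending on method and group, so check those against published divergence dates before they decide a place.
- Skip the consensus tree, whose polytomies distort ED.

Name a few reserves too, since predictable spawning and colony access will limit what you can bank.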